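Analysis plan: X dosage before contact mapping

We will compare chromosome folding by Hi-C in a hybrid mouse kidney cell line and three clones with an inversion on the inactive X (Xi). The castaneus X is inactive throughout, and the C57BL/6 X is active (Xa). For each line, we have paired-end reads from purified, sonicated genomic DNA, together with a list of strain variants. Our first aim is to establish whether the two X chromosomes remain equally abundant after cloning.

Xi abundance can be inflated when it is estimated from Hi-C, where intrachromosomal contacts overcount the Xi and only interchromosomal pairs should be used. Our reads come from purified genomic DNA, so contact recovery plays no part and ordinary coverage is appropriate.

We will count all deduplicated, confidently mapped, allele-informative reads. Xi/Xa will be the castaneus-to-C57BL/6 ratio on the X divided by the same ratio pooled over balanced autosomes. Lines falling within the spread of similarly normalized autosomes will be scored as balanced and will proceed to contact mapping.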